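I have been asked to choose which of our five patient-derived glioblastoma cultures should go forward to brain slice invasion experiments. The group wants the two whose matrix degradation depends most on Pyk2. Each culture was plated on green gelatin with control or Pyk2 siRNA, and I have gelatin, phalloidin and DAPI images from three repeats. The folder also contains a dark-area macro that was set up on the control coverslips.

My ranking rests on what made each dark area. Pyk2 knockdown can make these cells pull gelatin off the glass, even where the coating holds under controls. The macro would call those holes digestion, so a strongly dependent culture could land at the bottom of my list.

I will therefore start with raw gelatin beside phalloidin for all ten groups, since cultures may differ in whether they tear. With filenames coded, I will mark sharp gaps adjoining bright, bunched gelatin as suspected tears. Dark dots without bright borders, near actin puncta, will count as digestion.

Tears and folds must come out of both the background estimate and the mask. Only then will I apply one threshold and divide digested area by nuclei from the same usable regions. I will also tabulate torn area, the fraction of cells excluded and the percentage with invadopodia.

Exclusion might discard the most affected cells, so I need rankings with and without it. These visual rules are unvalidated, and I can check doubtful gaps with GM6001, which should suppress digestion but leave tearing. Any culture I cannot score stays unranked.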